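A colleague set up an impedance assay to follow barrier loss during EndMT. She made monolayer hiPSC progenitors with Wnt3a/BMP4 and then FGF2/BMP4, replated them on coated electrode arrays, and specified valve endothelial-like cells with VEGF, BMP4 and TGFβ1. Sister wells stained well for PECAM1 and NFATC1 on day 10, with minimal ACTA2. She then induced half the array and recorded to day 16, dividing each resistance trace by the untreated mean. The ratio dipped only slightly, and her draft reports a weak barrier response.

The conclusion assumes that the denominator represents stable endothelium. After specification with BMP4 and TGFβ1, cells can acquire a mesenchymal state unprompted, however good their initial staining. If both groups lose their junctions, the ratio stays near one despite substantial change.

She should plot the raw untreated traces and stain uninduced sister wells at the endpoint. Unless these establish stability, the recording needs repeating with newly derived cells.

The essential change is to use E6 with 100 ng/mL VEGF alone for days 4–10, feeding every second day, and to keep reference wells on that full concentration for the entire recording. Induced wells should move to E6 with 100 ng/mL FGF2 and 50 ng/mL TGFβ1, without VEGF.

Resistance does not establish cell identity, so she should compare sister wells from day 10 with both groups on day 16. Normalizing is reasonable once controls preserve their cobblestone appearance, PECAM1 and nuclear NFATC1 without much gain in mesenchymal transcripts. That check matters because evidence for the recipe is limited to one line, and other groups see varying outcomes and onset of drift.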